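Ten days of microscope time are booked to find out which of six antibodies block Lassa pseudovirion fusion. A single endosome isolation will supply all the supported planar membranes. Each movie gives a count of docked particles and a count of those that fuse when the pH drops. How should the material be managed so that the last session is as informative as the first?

Fusion events equal docked particles multiplied by fusion efficiency. Docking requires binding sites, but efficiency also depends on a properly assembled bilayer. Endosomes frozen at −80 °C can give malformed membranes that preserve the first factor while driving the second toward zero, leaving antibodies nothing to inhibit.

Therefore, hold the endosomes at 4 °C and use them within two weeks. Expect efficiency to slip by roughly a quarter, though evidence is limited, so measure it daily. That shared loss cancels when you calculate inhibition as 1 − (antibody efficiency / same-day control efficiency).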